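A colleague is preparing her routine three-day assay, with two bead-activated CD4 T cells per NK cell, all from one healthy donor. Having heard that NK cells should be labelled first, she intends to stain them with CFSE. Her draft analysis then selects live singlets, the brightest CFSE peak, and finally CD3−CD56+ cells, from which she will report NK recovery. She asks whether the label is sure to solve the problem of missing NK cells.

Pre-labelling works in this system, provided that the label is what defines the population. Her draft undoes it in two places.

The larger fault is the final gate. During contact with activated CD4 T cells, a fraction of NK cells acquire CD3 from them, and many stain dimly for CD4. CFSE does nothing to stop that. If she still excludes CD3, she should expect to lose roughly 5–40% of her NK cells, just as she would without the dye. The second fault is taking only the brightest peak, which drops NK cells that have divided.

Whether the CD4 is borrowed or made by the NK cells is unsettled, but the fix does not depend on the answer, because the dye records which cells went in as NK cells.

She should label with 5 µM CFSE for 10 minutes at room temperature, wash before mixing, and keep NK-only wells. She should then delete the CD3-negative gate, keep CD3 as a recorded measurement, and report recovery from all live singlets across the full CFSE-positive range.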